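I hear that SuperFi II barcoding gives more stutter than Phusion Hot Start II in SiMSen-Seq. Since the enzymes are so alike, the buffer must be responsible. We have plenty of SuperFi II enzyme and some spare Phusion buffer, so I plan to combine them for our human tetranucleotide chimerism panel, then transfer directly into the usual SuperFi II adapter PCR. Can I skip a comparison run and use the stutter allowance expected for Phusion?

No, that combination needs its own measurement. The difference you heard about is real: the Phusion barcoding system gives about half the n−1 stutter, and on average it keeps that advantage after consensus. However, the systems differ in enzyme, buffer and hot-start reagent. Buffer is one possible cause, and the way each enzyme binds and extends DNA is another. If your hybrid stutters like ordinary SuperFi II, a Phusion allowance could make artefacts look like recipient DNA.

The quickest dependable route is to reproduce the complete package.

1. Obtain Phusion Hot Start II. Assemble 10 µL containing 1 ng of known single-source DNA, 1X Phusion buffer, 0.5 M L-carnitine, 2.5 mM MgCl₂, 0.2 mM dNTPs, 40–100 nM per primer and 0.1 U enzyme.
2. If the hybrid still appeals, set it up alongside with 1 ng of the same DNA. Include SuperFi II in its own buffer, so you can see what the swap changes, and replicate each condition.
3. Denature for 3 min at 98 °C. Cycle four times through 98 °C for 10 s, 59 °C for 6 min and 72 °C for 30 s, then hold at 72 °C for 30 s.
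4. Use 8 µL in each 25 µL adapter PCR, with a common SuperFi II mix and 27 cycles. Keep that transfer constant, since it supplies a third of the reaction and carried-over buffer or enzyme may act there too.
5. Measure reads one repeat short against their parent alleles, before and after consensus. Complete Phusion should give roughly 5% and 1–2% across loci.
6. Measure the proportion of reads assigned to STRs, because low stutter is useless without enough product.

Barcode your chimerism samples with the full Phusion package unless the hybrid matches it on both measures, and derive the allowance from your own controls. Put your SuperFi II stock to use in the adapter step.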